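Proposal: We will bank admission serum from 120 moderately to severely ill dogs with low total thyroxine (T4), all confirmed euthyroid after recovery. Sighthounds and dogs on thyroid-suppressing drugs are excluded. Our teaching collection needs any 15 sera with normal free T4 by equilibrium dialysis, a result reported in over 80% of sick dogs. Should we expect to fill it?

Review: You quote a rate for all sick dogs while collecting from a selected group. An overall rate flatters such a group when the excluded members are the ones that nearly always pass, as dogs with normal total T4 do here. Among dogs like yours, anywhere from 41% to 97% may have normal free T4. Laboratories disagree for unknown reasons, so anyone needing the actual percentage should check their own laboratory's figure.

You, however, need only 15 of 120, or one in eight. Even the bottom of the range would supply about 49. Your yield may well fall short of 80%, but that would not change the answer. Expect to fill the collection, and go ahead with the numbers proposed.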